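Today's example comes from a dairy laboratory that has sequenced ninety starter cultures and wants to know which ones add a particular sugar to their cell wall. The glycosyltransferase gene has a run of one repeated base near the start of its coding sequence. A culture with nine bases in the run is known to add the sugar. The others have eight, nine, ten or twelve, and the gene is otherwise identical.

Subtract the proven length, nine, from each length. A difference of zero predicts ON. Eight and ten shift the frame early, so predict OFF. Now, twelve keeps the frame, but it also adds an amino acid, and one extra residue can abolish activity. The evidence for that comes from a single enzyme, so ours might tolerate it. Write "in frame, function unresolved" and keep those cultures out of the ON count. Then assay several independent twelve-base cultures beside active and frameshifted controls. Consistent product means ON, and consistently undetectable product, with the acceptor present, means OFF.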